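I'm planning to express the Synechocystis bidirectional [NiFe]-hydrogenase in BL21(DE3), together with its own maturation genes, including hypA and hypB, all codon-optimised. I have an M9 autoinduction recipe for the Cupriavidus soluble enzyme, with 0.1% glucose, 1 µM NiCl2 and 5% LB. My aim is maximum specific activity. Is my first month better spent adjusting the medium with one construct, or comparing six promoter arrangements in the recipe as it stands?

Best answer: Most people would ask about cyanobacterial codon usage, but your optimised genes take care of that.

What I notice is that all six constructs would share a cofactor dose established for somebody else's protein. When such a dose falls short in a new system, making more polypeptide may just make more inactive enzyme. If nickel caps your activity, the promoters could look equally poor, and you might discard the best one.

I can't say that it will. For the Cupriavidus soluble enzyme in your medium, 1 µM is sufficient without a permease, and 25–100 µM is no better and sometimes worse. That organism's regulatory hydrogenase, induced with IPTG, can improve all the way to 100 µM even with one. Labs get mixed results, and no one has established why.

So begin with the medium. Grow one construct in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM nickel, and plot both growth and specific activity. If the curve levels off low, consider trying the permease HoxN1 and repeating the series, since it gives the Cupriavidus soluble enzyme a gain that added nickel cannot. Then compare promoters at the least nickel that gets you to the top of the curve.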